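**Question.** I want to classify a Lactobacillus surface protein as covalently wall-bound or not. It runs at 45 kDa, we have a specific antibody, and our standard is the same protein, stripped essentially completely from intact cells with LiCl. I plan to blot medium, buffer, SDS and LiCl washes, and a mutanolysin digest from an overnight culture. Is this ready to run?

**Best answer.** You are inferring attachment from where something is recovered, which can make a passenger look like a resident. PCR on whole tsetse flies, for example, counts parasites that were merely swallowed as infections. With walls, a protein that resists washing and appears after digestion can pass for covalently anchored even in cells without sortase.

That mistake requires an argument from failure to extract. Your protein comes off intact cells in salt, which doesn't break covalent bonds to peptidoglycan.

So run it as written. Load equal cell equivalents, calculated as optical density times culture volume, and describe the LiCl-released protein as not covalently bound to the wall.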